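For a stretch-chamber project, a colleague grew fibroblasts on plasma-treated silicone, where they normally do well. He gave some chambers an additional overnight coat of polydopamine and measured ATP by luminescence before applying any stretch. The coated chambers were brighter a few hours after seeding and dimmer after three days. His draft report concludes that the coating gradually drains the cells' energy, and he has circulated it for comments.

Most people would read less light as less ATP in each cell, but the luminometer totals the whole population. Contact with polydopamine can boost initial attachment while slowing proliferation, so an early lead becomes a shortfall of normally active cells over 24–72 hours. He should estimate cell number from DNA in matched chambers and divide blank-corrected luminescence by it. An unchanged ratio would mean fewer cells and undercut his energy claim. Because evidence across labs is mixed, he should also check division with EdU before rewriting the conclusion.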